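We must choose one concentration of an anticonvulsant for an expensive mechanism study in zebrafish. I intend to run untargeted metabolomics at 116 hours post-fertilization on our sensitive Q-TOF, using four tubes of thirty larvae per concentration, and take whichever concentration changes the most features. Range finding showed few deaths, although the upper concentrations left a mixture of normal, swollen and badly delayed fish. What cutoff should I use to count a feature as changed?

Change the sampling before choosing a cutoff. A few badly delayed fish can shift a whole tube, so your rule could select general toxicity. Make each replicate one scored larva. At this age, one can deliver as many quality-filtered features as ten, and you will know which animals drive the response.

1. Check coverage with one, two and ten larvae per tube, because results are inconsistent between labs. Look at important metabolites and precision too, since equal counts guarantee neither. Pool only if singles clearly fall short.
2. Pick about three concentrations giving 1–20% lethality, taking severe delay and failed hatching into account.
3. Expose about 16 embryos per concentration, one per well, alongside vehicle controls from the same clutch. Score survivors, freeze them separately and analyze 8–12 per condition, spanning normal and abnormal appearances.
4. Freeze-dry each fish, bead-mill it in 500 µL of 80% isopropanol and centrifuge. Begin with 20 µL injections for reversed-phase and 4 µL for HILIC, in both polarities.
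5. Combine spare controls into a reference diluted to one larva equivalent. Give every batch blanks, about five reference aliquots and a 50–200% dilution series.
6. Retain features with a reference median at least 2.5 times the blank median, a positive dilution slope with R² above 0.64, reference relative standard deviation below 60%, and detection in at least 80% of dilution and biological samples. You may lose nine-tenths or more.
7. Divide each intensity by its batch's reference median, then by the median of same-clutch controls.
8. Label a principal component plot by phenotype. If severe abnormalities dominate the first components, look for treatment patterns in later ones.

Now apply one consistent cutoff, counting increases and decreases separately. If increases dwindle while decreases climb alongside severe delay, take a lower concentration forward. These profiles alone cannot tell you whether the changes cause the defects.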